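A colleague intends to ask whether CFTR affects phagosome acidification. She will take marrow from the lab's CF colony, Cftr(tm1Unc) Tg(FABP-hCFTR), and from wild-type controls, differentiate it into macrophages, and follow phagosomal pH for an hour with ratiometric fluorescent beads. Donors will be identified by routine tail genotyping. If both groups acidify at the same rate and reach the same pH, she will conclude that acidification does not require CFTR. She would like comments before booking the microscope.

The pH traces in this plan would come from two populations of CFTR-expressing cells. The colony is protected from gut disease by human CFTR under an intestinal promoter, and its bone marrow-derived macrophages express that transgene as well. They lack mouse Cftr RNA, but have human transcript at about the normal mouse level and contain CFTR protein. Neither tail genotyping nor mouse-specific RT-PCR reveals this. Matching traces could not show that acidification is independent of CFTR, however many phagosomes she imaged.

My main recommendation is to try marrow from mice without the rescue transgene. Cftr-null, F508del and G551D lines are candidates, and she should check the full genotype to make sure the one she obtains is not gut-corrected too. The first experiment should be small, since intestinal obstruction often kills complete knockouts early.

She should also examine her own colony's differentiated macrophages. That means treating their RNA with DNase, running RT-PCR beside wild-type samples with primers that amplify both human and mouse CFTR, and sequencing the products. Leftover transgene DNA can give a product, so she needs a control lacking reverse transcriptase. If that is blank and the knockout product is human, the transgene is being expressed. Any pH data already collected from such macrophages should not be described as coming from CFTR-deficient cells.

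Is changing donors sure to work? She can rely on it to remove the transgene as a confound, because the new cells will not carry it. She cannot rely on it to reveal an acidification defect. The new macrophages may acidify normally, but that result would at least bear on her question. She should book the microscope for a pilot with transgene-free donors.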